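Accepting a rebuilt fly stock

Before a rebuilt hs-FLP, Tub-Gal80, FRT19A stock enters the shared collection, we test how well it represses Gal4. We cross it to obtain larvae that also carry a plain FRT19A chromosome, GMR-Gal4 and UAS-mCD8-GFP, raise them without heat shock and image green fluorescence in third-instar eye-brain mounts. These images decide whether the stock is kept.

1. Locate Bolwig's nerve, which crosses the disc and stalk into the brain without disc cell bodies. Expect it to glow despite Gal80, so demanding total darkness would reject good stocks.
2. Pass mounts showing only this bundle, because dark retinal photoreceptors demonstrate repression.
3. Suspect missing Gal80 if the entire photoreceptor field glows, since GMR-Gal4 is then unrestrained.
4. Recheck completely dark mounts, because damage, shallow imaging or an absent driver or reporter can mimic repression.
5. Image a trusted stock alongside, since this expectation rests on limited observation.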